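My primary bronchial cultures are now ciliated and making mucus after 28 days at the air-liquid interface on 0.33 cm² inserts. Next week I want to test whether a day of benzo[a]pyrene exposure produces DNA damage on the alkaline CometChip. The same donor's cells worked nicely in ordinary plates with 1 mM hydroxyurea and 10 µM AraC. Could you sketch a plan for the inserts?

Cut both inhibitors fourfold, to 0.25 mM hydroxyurea and 2.5 µM AraC in the basal medium for all 24 hours. Once these cells differentiate, your plate recipe raises damage with vehicle alone, which can obscure the response. The lower pair should still reveal about 0.57 µg/cm² benzo[a]pyrene, which for you means 25 µL of 30 µM applied apically. This guidance comes from one laboratory, so first try zero, eighth, quarter, half and full inhibitor strength, each with and without benzo[a]pyrene. Keep a nontoxic strength that gives clear separation and controls near 20% tail DNA.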